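A marker is known to be specific only where someone has looked. At another age or in another tissue, it may select different cells.

In the worm C. elegans, the rab-3 promoter is used to restrict gene silencing to neurons. It can also become active in the ageing intestine, so a lifespan effect attributed to neurons might arise in the gut.

The G42 mouse line labels fast-firing inhibitory neurons in neocortex. In piriform cortex, an olfactory region, it labels slower cells, and borrowed expectations overestimate their firing. In both cases, the label keeps its name while its membership changes.

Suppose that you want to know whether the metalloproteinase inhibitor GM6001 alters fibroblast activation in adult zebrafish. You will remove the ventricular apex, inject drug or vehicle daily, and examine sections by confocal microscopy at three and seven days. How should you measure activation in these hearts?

The obvious candidate, Acta2, also got its reputation somewhere else.

| Marker | Trusted in | New setting | Also selects |
|---|---|---|---|
| rab-3 | Young worms | Older worms | Intestine |
| G42 | Neocortex | Piriform cortex | Slower neurons |
| Acta2 | Mammalian heart | Resected, GM6001-treated fish heart | Interstitial cells lacking a col1a2 fibroblast reporter |

Counting it would wrongly suggest that the drug converts fibroblasts into myofibroblasts. You must also learn one fact that the table cannot predict: regenerating zebrafish activate fibroblasts without detectably inducing acta2. Acta2 counts therefore do not measure activation here.

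- Label fibroblasts with a col1a2 reporter, and exclude endocardium with fli1a.
- Measure fibroblast abundance, and postnb and fn1a/b within fibroblasts, against uninjured hearts.
- Report interstitial cells known only by Acta2 as being of undetermined identity, and avoid "myofibroblast-like".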